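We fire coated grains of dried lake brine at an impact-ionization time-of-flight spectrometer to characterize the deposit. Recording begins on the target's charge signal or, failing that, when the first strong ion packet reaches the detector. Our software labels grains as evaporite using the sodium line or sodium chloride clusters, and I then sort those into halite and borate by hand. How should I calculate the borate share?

First check whether borate grains earn the evaporite label in both recording modes. A record started by arriving Na⁺ lacks that line. Halite still qualifies through its clusters, but borate may be discarded before you see it.

This is untested for your material, so crop some charge-triggered spectra just after 23 u and reclassify them. If borate drops out preferentially, divide the charge-triggered borate count, k, by the charge-triggered evaporite count, N. Report p = k/N with standard error √[p(1−p)/N], and give the pooled share as a low estimate. If both minerals survive equally well, use everything.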